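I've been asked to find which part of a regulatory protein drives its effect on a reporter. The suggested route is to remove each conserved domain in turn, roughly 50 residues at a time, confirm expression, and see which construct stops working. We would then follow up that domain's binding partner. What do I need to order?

More than one construct per domain. A cut that big can kill an activity belonging to the untouched segment next door. That happens with one adenoviral E1A activity, in reporter assays in one cell line, and I have no grounds to think our protein is immune. A good band won't protect me, and neither will a surviving second function.

So for any dead mutant I need a gapless series of 10 to 25 residue deletions running through the missing stretch and out into both flanks, read against wild type and empty vector. In compact folds I'll change surface residues instead.

I also need tagged truncations from both ends. If a piece without the domain works with the original specificity, the domain isn't essential. If that piece includes a flank holding the only inactive small deletion, I'll place the activity there. Dead fragments would settle nothing.

Small cuts could fool me too, by shortening a linker. Each inactive one gets same-length scrambled or unrelated filler, assayed for every activity. Recovery would point to spacing.

I'll budget for all three sets and choose a partner afterward.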